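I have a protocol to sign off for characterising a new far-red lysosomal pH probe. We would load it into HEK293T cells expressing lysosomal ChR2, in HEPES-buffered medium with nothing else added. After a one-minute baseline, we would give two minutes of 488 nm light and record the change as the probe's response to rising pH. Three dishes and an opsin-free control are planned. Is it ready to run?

The standard here is itself a prediction. We know which ions the channel passes, and we're treating that as knowledge of what the whole compartment will do, although its pump remains free to respond. A leak of positive charge might take away the voltage that slows proton pumping, leaving the interior more acidic than before.

Whether or not that's the true mechanism, it is the direction ChR2 takes in HEK293T lysosomes, over about 70–150 seconds. Nothing in our medium stops V-ATPase, and our recording falls right in that window. We'd label the probe's response to acid as its response to alkali, and three dishes could agree perfectly on the wrong sign. The opsin-free control wouldn't expose it.

I won't sign this version. Proton-permeable as it is, ChR2 raises lysosomal pH only when the pump has been blocked. To keep the medium free of inhibitors, I'll replace it with lysosomal NpHR3.0, the chloride pump, and stimulate at 594 nm for three minutes, checking that this light alone leaves the probe unchanged. I'll coexpress lysosomal pHluorin and read it with dim 488 nm light. Only where pHluorin progressively brightens will I count the new probe's signal as a response to rising pH.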